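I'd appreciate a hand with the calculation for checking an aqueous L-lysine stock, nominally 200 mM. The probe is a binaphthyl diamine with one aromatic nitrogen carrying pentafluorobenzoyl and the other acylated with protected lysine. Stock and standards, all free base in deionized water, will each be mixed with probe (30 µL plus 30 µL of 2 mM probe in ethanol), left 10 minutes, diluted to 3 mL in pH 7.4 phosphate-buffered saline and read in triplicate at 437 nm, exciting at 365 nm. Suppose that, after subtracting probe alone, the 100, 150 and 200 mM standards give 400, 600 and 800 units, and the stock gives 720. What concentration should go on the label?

Free-base lysine is alkaline, and the hundredfold dilution leaves 1 to 2 mM of it in only about 10 mM phosphate. That could lift the pH by some tenths of a unit, so it is fair to ask whether protonation or stability of the fluorescent product affects the reading. To bias your answer, though, the effect would have to differ between the stock and a standard of the same concentration. Both are free base in water and get the same buffer and timing, so any pH shift is already built into the calibration. Your standards are also linear and bracket the stock, so no correction is needed.

The slope is (800 − 400)/(200 − 100) = 4 units per mM, with a zero intercept. The stock is therefore 720/4 = 180 mM. There is no dilution factor to apply, because the standards are expressed as their starting concentrations and were diluted identically.

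Label it 180 mM L-lysine, which is 10% below nominal.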